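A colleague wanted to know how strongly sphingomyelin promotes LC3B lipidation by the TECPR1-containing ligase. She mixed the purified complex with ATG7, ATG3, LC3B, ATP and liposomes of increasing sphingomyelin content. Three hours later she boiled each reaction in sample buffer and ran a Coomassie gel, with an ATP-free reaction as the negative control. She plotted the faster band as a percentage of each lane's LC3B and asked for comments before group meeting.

The faster band in such reactions arises by two routes. ATG7 first AMPylates LC3B, giving a soluble intermediate, and subsequent transfer through ATG3 gives membrane-bound LC3B-II. Both can run at the same position. Her plot may therefore show activity on liposomes that support none, understating the dependence on sphingomyelin. Withholding ATP blocks both routes and cannot expose this.

She should repeat the series with precleared proteins, adding controls that omit ATG3 or liposomes. Before boiling or adding detergent, she should sediment the membranes at around 180,000 × g for 30 minutes and promptly collect all the supernatant. Both fractions should be adjusted to one final volume and loaded equally.

The percentage to plot is **100 × fast band in the pellet / total LC3B across both fractions**, using background-corrected bands in the linear range. Real product appears in the pellet and requires ATG3, whereas the intermediate persists in the supernatant without it.

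Because her lipid mixtures differ, she should also confirm with a fluorescent lipid that each one sediments efficiently.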